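The A2A adenosine receptor has a long tail inside the cell. Hang a bulky purification tag there, and the receptor binds antagonists normally but needs far more agonist to signal, probably because the tag hinders its G protein partner.

A bacterial protein that protects ribosomes from antibiotics shows how narrow such reassurance can be. With a short histidine tag, it gives full resistance to tiamulin but reduced resistance to the similar drug retapamulin, although both are measured by growth. Why the drugs differ is unknown.

In each case, a modified protein meets one demand and falls short of another.

Exercise

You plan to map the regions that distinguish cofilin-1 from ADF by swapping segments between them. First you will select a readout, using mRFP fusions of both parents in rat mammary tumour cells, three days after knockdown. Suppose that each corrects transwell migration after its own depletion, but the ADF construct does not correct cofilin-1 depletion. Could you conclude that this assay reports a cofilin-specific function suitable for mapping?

Solution

The conclusion rests on a modified protein failing a second demand. Replacing ADF is like resisting tiamulin, and replacing cofilin-1 is like resisting retapamulin: the measurement is the same, but the requirement may differ. As on the receptor, the tag might limit access to a partner. The paralogs would then seem too distinct, and your swaps could end up mapping tolerance of mRFP.

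You could not yet draw that conclusion. In these cells, tagged ADF can rescue its own loss and fail to replace cofilin-1, although untagged ADF does both. Before building chimeras, test each knockdown with no rescue and with each untagged, knockdown-resistant parent, marking cells with a separately made fluorescent protein. Include undepleted controls and the fusions, and blot for expression. Adopt the readout only if adequately expressed, untagged ADF rescues itself but fails where cofilin-1 succeeds.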